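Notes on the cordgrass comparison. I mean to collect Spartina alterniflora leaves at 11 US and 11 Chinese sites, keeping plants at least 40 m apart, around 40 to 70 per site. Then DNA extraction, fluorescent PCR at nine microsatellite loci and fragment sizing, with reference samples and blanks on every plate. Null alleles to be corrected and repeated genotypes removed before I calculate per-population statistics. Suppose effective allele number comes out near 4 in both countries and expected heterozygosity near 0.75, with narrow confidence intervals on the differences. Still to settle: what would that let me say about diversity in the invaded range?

Expected heterozygosity and effective allele number are essentially one measurement, since at each locus the latter equals 1/(1 − H). Values of 0.75 and 4 therefore do not independently confirm each other, and both mainly reflect common alleles.

Unequal sampling could matter because small samples miss alleles. However, the downward bias in heterozygosity is roughly 1/(2n) of its value, or about 0.009 with 40 plants and 0.005 with 70. Even if one country had all the small samples, the difference would be only about 0.004. Raw allele counts would need rarefaction, but these statistics are barely affected.

Scoring errors might also fail to cancel between countries. The species is ancestrally hexaploid, and primers can fail in divergent lineages. However, its commonly used microsatellites generally score as diploid loci, which the peak patterns will confirm, and Chinese plants descend from US material introduced only in 1979. There has been little time for new primer mismatches, and null correction and shared references should leave little differential error.

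The comparison also depends on what the US sites represent. Chinese stock came from North Carolina, Georgia and Florida, and mixing differentiated sources can restore heterozygosity lost during founding. Even without mixing, one generation of ten unrelated founders retains about 95% of heterozygosity while losing many rare alleles. This leaves the measured similarity intact but limits its historical interpretation.

The result would support saying that the sampled Chinese populations hold about as much within-population gene diversity at these nine loci as the sampled US populations, with any difference bounded by the confidence intervals. It would not establish that there was no bottleneck, or that rare alleles, total range-wide diversity or adaptive variation were preserved. Rarefied allelic richness and population structure, calculated from the same genotypes, would help address allele loss and admixture.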